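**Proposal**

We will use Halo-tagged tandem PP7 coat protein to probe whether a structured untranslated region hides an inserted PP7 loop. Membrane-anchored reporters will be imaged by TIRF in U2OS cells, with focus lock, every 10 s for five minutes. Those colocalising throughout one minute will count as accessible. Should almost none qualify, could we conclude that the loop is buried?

**Review**

Focus drift would be most readers' concern, but the lock takes care of it.

My concern is that a few separated observations stand in for a continuous history. Reversible changes can run their course between them. In simulated digestion of some oily formulations, for instance, aqueous drug falls and partly recovers before the endpoint is sampled. Here, whole binding events will fall between frames, and ordinary vacancies will disqualify reporters. Even an exposed loop would look buried.

Nanomolar affinity notwithstanding, PP7 stays about 3.6 s in these cells, and the same loop is visited repeatedly. Please label with about 100 nM ligand, image every 2 s for five minutes, and accept any mRNA with one colocalisation of at least 8 s. Compare against an ordinary one-loop reporter, of which about half should qualify, and a loopless one, which should score near zero.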